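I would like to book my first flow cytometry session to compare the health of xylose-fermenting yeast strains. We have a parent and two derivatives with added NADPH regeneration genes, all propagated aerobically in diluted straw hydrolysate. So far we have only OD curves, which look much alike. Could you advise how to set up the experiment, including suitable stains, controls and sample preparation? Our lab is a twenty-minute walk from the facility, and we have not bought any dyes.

I would start with propidium iodide (PI) for membrane damage, CFDA for esterase activity and dihydrorhodamine 123 for reactive oxygen species (ROS). All use a 488 nm laser, and they can reveal damaged subpopulations that OD misses. Book two hours with an operator, and ask whether they can spare dye for a pilot.

1. Grow three independent cultures per strain in hydrolysate, with a matching set in defined medium. Sample in mid-exponential phase and at the point you would normally start fermentation. For the first session, one time point is plenty.
2. Carry the cultures unfixed and unstained in a cool box, keeping the delay consistent. Twenty minutes is fine, but leave headspace for gas.
3. At the facility, spin at 3,000 g for three minutes, wash twice in filtered PBS and dilute to about a million cells per mL, roughly OD 0.05 to 0.1. Vortex and pass through a 40 µm strainer.
4. Stain with about 10 µM CFDA for 15 to 30 minutes at 30 °C in the dark. Add PI at 2 to 5 µg/mL for the last five minutes, staggering tubes to keep timing equal.
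5. Bring unstained cells of each strain, cells killed at 70 °C for ten minutes, and a 50:50 live and killed mixture. Include single stains for compensation. Also run stained, cell-free hydrolysate, because straw particles fluoresce and can resemble yeast.
6. Gate on scatter and then single cells, and collect 20,000 events, reading CFDA near 530 nm and PI above 600 nm. Compare the percentage that is PI positive and the median CFDA signal of PI-negative cells.

For ROS, add a separate tube with dihydrorhodamine 123 and PI, using 1 to 2 mM hydrogen peroxide for 30 to 60 minutes as a positive control. It shares CFDA's channel, so don't combine them.

Extra NADPH often lowers ROS, but can sometimes raise it enough to hide a growth benefit, so check which way your strains go. If the derivatives read higher than the parent, grow all three with and without an antioxidant, such as 10 mg/L butylated hydroxytoluene, matching the solvent in controls. Derivatives pulling ahead only with protection would suggest a hidden benefit, while equal gains mean general stress relief.

Should the strains still look alike, challenge them with full-strength hydrolysate for two to four hours. Extra NADPH may only help when inhibitor levels are high.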